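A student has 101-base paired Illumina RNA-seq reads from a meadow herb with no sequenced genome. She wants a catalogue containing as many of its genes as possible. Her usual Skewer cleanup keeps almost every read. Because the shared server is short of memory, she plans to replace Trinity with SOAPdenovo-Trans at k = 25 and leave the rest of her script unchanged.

**1. What else must change when she switches assemblers?**

The trimming must change. Light trimming usually gives slightly more complete assemblies with Trinity or Trans-ABySS, but with SOAPdenovo-Trans at k = 25 it can roughly halve recovery of the conserved genes that BUSCO looks for. Leftover errors or adapters probably disrupt its graph, although that explanation is unproven.

**2. How should she prepare the reads?**

She should correct the raw reads with Rcorrector, then run Trimmomatic with adapter clipping followed by `SLIDINGWINDOW:4:15 MINLEN:30`. Correction helps but cannot replace trimming. Nearly a quarter of the reads may disappear, and she should accept that loss.

**3. How can she tell which assembly to keep?**

Q15 is a starting point based on limited evidence, so she should assemble both lightly and strictly trimmed reads, comparing BUSCO recovery, complete open reading frames and the fraction of reads mapping back. She should also try k = 21 and multiple k-mers on the strict set, where SOAPdenovo-Trans can match or beat Trinity, and borrow a larger machine for that comparison.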